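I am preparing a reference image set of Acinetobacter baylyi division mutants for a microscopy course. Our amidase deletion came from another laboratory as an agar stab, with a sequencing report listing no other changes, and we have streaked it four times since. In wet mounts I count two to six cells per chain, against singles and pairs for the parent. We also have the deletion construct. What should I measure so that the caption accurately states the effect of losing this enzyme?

Chain length in an amidase mutant can depend on how long the strain has been propagated. Some five passages may remove most of the extreme chains and improve growth without leaving a mutation that sequencing detects. This is known only qualitatively from another species, but your stab's history is unknown, so it deserves a check.

Use the construct to make several independent mutants. Pick even the smallest, gummiest colonies, freeze them at once, and photograph cells straight from the plate with little mixing. Note colony size and texture too.

Streak these and the parent serially, at least five times and enough to cover the donor's transfers plus yours, saving stocks as you go. Image the first and last stocks in one session after minimal regrowth. Compare entire distributions, including tangles, since both may contain short chains. Sequence both and complement to confirm the gene's role.

Should chaining diminish, show both images with passage numbers, presenting the first as closest to the deletion's effect. If you cannot rebuild, write: "Passaged strain with no secondary mutations detected; the initial defect may have been greater."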